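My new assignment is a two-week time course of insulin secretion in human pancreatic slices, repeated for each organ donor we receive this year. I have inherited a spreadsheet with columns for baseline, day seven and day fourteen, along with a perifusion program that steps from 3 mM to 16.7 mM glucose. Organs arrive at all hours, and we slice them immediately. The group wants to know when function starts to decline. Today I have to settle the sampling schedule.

Everything hangs on that first column. If I perifuse straight after slicing, I'll catch a temporary slump that hours of buffer apparently won't cure, and a real decline later could be hidden.

So each donor's baseline belongs roughly 24 hours after slicing, with the tissue cultured over a gas-permeable membrane meanwhile to keep it oxygenated. After washout, I'll collect fractions, plot insulin as a multiple of mean basal release, and judge later curve areas against that one.

This advice rests on few donors. I'll verify it by splitting our first preparation between immediate and next-day runs.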